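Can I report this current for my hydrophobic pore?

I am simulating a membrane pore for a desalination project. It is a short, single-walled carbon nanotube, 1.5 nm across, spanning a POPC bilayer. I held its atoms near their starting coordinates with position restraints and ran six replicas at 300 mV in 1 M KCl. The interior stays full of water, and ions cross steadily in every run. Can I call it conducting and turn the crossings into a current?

The usual approach is to hold the pore in place and count crossings, and its flaw is that restraints can block a motion that would stop the current. That matters in protein channels with wide, hydrophobic cavities. Their inner helices may need to move together and turn hydrophobic side chains inward before water leaves, so a restrained backbone can make a closed channel look open. Such a protein needs to be released, allowed to relax and compared with an open control.

Your pore, however, is a narrow carbon nanotube. Its wall is a stiff covalent network whose bonds set the diameter, with no helices to repack or side chains to turn. Your restraints are not hiding a closing motion, so go ahead with the runs you have.

Discard the equilibration period and count net complete crossings for each ion species. Calculate I = Ne/t, where e is the elementary charge, t is the analyzed time and N is the net potassium crossings along the field plus the net chloride crossings against it. Report the tube as conducting in your model, with the mean and spread across replicas.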